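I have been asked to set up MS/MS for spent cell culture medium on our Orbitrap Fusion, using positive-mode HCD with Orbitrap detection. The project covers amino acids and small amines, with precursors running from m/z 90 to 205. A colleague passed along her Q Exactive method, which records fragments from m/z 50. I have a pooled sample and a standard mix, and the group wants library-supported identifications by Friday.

The heaviest precursor is at m/z 205, and that settles the scan range. On a Fusion, Orbitrap-detected HCD fragments can be weak above roughly five times the first mass. A start of 50 therefore becomes a concern when precursors exceed about 250, and for a broad metabolite method I would move to about 85.

Here, five times 50 already covers every one of these singly charged precursors and all their fragments. Raising the start would recover nothing, and it would discard m/z 70 from proline, 72 from valine and 84 from lysine. I need those ions, so I will keep 50 and use one injection per sample.

Next I will run the standard mix at stepped normalized energies of 10, 30 and 50%, looking for surviving precursor at around 15–45% of the base peak. Then I will compare the spectra head-to-tail with references over their shared range. Experience with the fivefold limit varies between laboratories, so during that routine comparison I will confirm that tryptophan's upper fragments look normal. After that, the samples can go on.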